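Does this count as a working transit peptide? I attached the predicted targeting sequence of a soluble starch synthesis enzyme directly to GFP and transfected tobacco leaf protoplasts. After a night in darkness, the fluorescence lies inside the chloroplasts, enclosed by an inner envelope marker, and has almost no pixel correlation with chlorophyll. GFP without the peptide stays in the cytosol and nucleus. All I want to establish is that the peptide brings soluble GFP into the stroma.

This pattern arises when a transit peptide carries soluble cargo across the envelope and leaves it in the stroma, a process that continues without light. Dark incubation becomes a concern for membrane proteins that must travel onward to thylakoids, because that later step can stall. Your cargo is plain GFP, whose journey ends at import, so your usual incubation is suitable. Fluorescence enclosed by the envelope and distinct from chlorophyll supports a functional stromal transit peptide. Go ahead and report it, with the untargeted GFP control beside it.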